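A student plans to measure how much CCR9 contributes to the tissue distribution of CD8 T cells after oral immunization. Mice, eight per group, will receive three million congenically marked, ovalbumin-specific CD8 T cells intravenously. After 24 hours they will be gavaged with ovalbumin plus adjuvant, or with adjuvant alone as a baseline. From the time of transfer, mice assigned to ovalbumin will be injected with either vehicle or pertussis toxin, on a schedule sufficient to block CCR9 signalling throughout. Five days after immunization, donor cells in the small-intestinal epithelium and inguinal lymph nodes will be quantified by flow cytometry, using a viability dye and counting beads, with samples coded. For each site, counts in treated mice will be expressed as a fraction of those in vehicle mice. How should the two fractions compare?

Both fractions will probably be well below one, and comparing them will not measure the contribution of CCR9.

A selective CCR9 block should reduce donor cells in the small-intestinal epithelium while largely sparing the inguinal nodes. Pertussis toxin, however, inactivates Gi proteins, which serve most chemokine receptors, so a dose that silences CCR9 also silences CCR7. Naive T cells need CCR7 signalling to arrest in high endothelial venules and enter lymph nodes. Because treatment begins at transfer, donor cells will be largely excluded from the inguinal nodes and remain in blood and spleen.

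They will also enter mesenteric nodes and Peyer's patches poorly, so few will be primed there and acquire gut-homing receptors. Epithelial counts would therefore collapse even if CCR9 played no part. Which fraction is lower depends partly on how many cells enter nodes before the toxin acts, and on impaired S1P-dependent exit.

To isolate CCR9, the student should co-transfer distinguishably marked Ccr9-deficient and wild-type ovalbumin-specific cells, then compare their ratio at each site with that in the input and spleen.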